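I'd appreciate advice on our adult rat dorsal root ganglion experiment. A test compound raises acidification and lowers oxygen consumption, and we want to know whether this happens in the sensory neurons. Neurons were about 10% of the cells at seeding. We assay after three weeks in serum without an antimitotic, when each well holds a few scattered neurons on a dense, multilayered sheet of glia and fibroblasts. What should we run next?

Enrich the neurons and repeat the measurement. Cell counts can exaggerate the need for purification in overnight cultures, where large neurons sit among small glia and can dominate both signals. After three weeks of overgrowth, your wells consist mainly of non-neuronal material, so that reasoning does not apply. Enrich before seeding, suppress proliferation with an antimitotic, and stain at assay time to check purity and the survival of large neurons. Compare compound and vehicle on the same plate, normalizing to cell counts. Describe your existing findings as responses of the whole culture.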